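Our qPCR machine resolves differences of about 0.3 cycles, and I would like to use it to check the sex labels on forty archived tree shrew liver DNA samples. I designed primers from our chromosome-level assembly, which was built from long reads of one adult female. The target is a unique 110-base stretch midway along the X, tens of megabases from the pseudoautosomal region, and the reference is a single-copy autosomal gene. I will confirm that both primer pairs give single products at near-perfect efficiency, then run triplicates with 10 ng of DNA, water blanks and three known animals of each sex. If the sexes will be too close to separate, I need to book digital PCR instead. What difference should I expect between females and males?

Each well gives us the cycle at which fluorescence crosses a threshold, and subtracting the autosomal value from the X value corrects for how much DNA went in. Tree shrews have XX females and XY males. Females therefore carry two targets per two reference copies, and males carry one. With near-perfect doubling, half as much template takes one extra cycle, and at 95 per cent efficiency it takes about 1.04. X inactivation has no bearing on this because we are counting DNA.

That calculation assumes the Y contributes no product, which an assembly from a female cannot show directly. A closely matching Y copy would give males two targets and erase the difference. However, our target lies tens of megabases from the region where X and Y still recombine, and sequences that far away have generally been lost from the Y or diverged substantially. A recent transfer of this particular stretch is unlikely, and the three known males would expose it by grouping with the females.

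Archived liver DNA may be fragmented or contain inhibitors. A 110-base target tolerates considerable fragmentation, though, and losses shared with the reference cancel on subtraction. To reach the midpoint between the sexes, a sample would need about a 1.4-fold bias between the two assays, and we have no particular reason to expect that.

As for noise, 10 ng is roughly 1,600 diploid genomes, so even a male supplies about 1,600 targets. Random sampling varies that by 2.5 per cent, or under 0.04 cycles. If we cautiously treat 0.3 cycles as the scatter of a single well, the difference between two triplicate means scatters by about 0.25, leaving the groups four standard deviations apart.

We should expect males to run about one cycle later than females after normalising to the autosomal gene. That is over three times the machine's stated resolution, so we can proceed with the qPCR with good confidence and leave digital PCR unbooked.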